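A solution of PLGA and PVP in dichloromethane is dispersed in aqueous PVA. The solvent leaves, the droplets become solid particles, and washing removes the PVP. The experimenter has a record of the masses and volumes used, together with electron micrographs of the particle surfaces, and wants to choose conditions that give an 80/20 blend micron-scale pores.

A quick calculation that caps the solvent at its water solubility can give two to three times too little oil. It accounts for retaining PVP but ignores how large the PVP domains become.

Each pore is the space left by such a domain, so domains must both grow and stay in the droplet. Water dissolves roughly 1–1.5% dichloromethane by volume. Below that level, the bath can absorb all the solvent, and rapid hardening should lock in tiny domains. Far above it, hardening waits on evaporation, giving PVP time to escape. The largest pores should therefore occur modestly above saturation.

This mechanism is unproven and cannot supply exact numbers. The working values are empirical: expect submicron pores at 1%, micron-scale pores at 2–2.5%, and small pores or none from 3%. The starting rule is thus:

Oil volume = 0.02 × bath volume, with 200 g/L total polymer.

Because the curve falls on both sides, fine pores alone cannot tell you which way to move. Locate your own peak by imaging batches at 1.5%, 2%, 2.5% and 3%. Do not assume these values apply to other solvents, other porogens or double emulsions.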